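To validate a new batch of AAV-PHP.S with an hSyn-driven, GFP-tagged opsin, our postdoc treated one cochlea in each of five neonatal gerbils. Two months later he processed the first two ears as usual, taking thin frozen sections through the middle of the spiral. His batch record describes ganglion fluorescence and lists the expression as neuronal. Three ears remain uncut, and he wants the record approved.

Records like this arise because a mid-modiolar cut displays many neurons but only a few inner hair cells per turn. Hair cell expression is easily overlooked, although most can be labelled after neonatal injection, even with hSyn. Approval should wait for the other three ears. Have him section them at about 220 µm, at right angles to the modiolus, keeping long stretches of hair cells with the ganglion that supplies them. He should then immunolabel GFP, calretinin and parvalbumin and record total and GFP-positive densities for each population.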